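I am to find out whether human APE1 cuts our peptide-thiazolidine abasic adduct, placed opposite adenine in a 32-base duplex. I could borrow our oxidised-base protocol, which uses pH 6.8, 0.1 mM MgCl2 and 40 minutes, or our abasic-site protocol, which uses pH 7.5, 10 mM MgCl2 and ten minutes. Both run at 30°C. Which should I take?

Either way, I would be judging a newcomer with settings tuned for something else, and anything tested outside its working range looks weaker than it is. I remember that DNA-based sensors can fall silent at one temperature while still binding their target, probably because their starting shape changes. My equivalent would be an uncut band that I mislabel as resistant.

For this adduct, the abasic protocol is known to mislead: even micromolar APE1 barely cuts there. I will take the low-magnesium protocol, with 20 nM enzyme, and expect a half-life near 17 minutes. If cutting lags, I will wait longer, since extra enzyme adds little. I will also use a 3′ label and look for a fragment slower than the ordinary abasic product, showing that the peptide is still attached.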